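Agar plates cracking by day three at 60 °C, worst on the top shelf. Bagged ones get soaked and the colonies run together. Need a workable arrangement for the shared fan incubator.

Use a loosely lidded box on a lower shelf, away from the fan outlet. It shields plates from the drying airflow while venting the moisture that bags trap.

1. Pour deep plates, 30 to 35 mL per 90 mm dish, with 2% agar to limit spreading.
2. Dry them open in a clean cabinet for 20 to 30 minutes, and let the inoculum soak in fully.
3. Prewarm the plates and a polypropylene box, since cold plates collect condensation in warm, humid air.
4. Incubate them inverted on a rack in the box, in stacks of three or four, beside a small cup of water. Put an uninoculated plate on top of each stack to buffer temperature swings.
5. Read daily and remove them once countable, keeping them inverted as they cool. Many thermophiles need only 24 to 48 hours.

Trial it with blank plates for three days. If they get wet, remove the water or open the lid further. If they shrink, narrow the gap. Keep the box away from the door, and label it so nobody moves it or snaps it shut.

If a box won't fit, use bags folded over loosely with a dry paper towel inside. Skip Parafilm, which softens and splits at 60 °C.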